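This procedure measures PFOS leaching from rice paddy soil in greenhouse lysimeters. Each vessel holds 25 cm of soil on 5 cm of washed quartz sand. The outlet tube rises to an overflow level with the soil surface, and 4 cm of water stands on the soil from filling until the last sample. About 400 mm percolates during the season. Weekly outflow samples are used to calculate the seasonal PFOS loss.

Sand beds delay PFOS strongly when they drain and develop air-water interfaces. Here the raised overflow keeps the bed saturated, so use the standard procedure.

1. Keep the sand layer, because quartz grains themselves sorb little PFOS.
2. Collect all outflow each week. The bed holds only about 20 mm of water, which adds little delay against 400 mm of percolation.
3. Multiply each concentration by its collected volume, since both vary, and sum the masses.
4. Divide by the vessel's area and report this as seasonal leaching, because the outflow represents what the soil released.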